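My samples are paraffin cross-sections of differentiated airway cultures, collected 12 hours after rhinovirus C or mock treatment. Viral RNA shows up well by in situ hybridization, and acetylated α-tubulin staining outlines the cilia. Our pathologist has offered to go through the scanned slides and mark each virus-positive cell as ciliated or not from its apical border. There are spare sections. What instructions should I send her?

Ask her to identify cells by nuclear FOXJ1, co-stained with viral RNA and tubulin on the spare sections. Infection can erase the apical tubulin border of a cell that still expresses this lineage factor, making it look non-ciliated. She should count FOXJ1-positive cells as ciliated, grade cilia separately, and list cells without a visible nucleus as unscorable. Reports from other labs vary, so have her confirm that bare FOXJ1-positive cells are more frequent with infection than in mocks, and that infected cells with cilia keep FOXJ1.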